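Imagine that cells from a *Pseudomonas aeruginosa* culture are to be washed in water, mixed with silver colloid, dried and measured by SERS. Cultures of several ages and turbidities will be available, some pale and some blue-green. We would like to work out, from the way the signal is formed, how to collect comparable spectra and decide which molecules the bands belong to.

Fix harvest time and cell density, and assign bands against a pyocyanin standard and the filtered last wash. Approximately,

spectrum = a × nucleobases + b × pyocyanin + background.

Washing removes broth without ensuring that b is zero. In strain PAO1, pyocyanin dominates at 6 hours but is insignificant at 3 and 24, when the oldest broth is blue-green, so colour cannot predict b. Age and density can change the pattern, so both must be held constant. The standard identifies the pigment term, and the wash reveals carryover. If the wash shows pyocyanin, wash more and retest. If only cells show it, call it cell-associated.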